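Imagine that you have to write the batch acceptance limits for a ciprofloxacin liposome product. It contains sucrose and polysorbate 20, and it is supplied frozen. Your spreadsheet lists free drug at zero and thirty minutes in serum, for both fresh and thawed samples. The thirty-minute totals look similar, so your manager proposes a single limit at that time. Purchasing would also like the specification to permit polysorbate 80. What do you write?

You write two limits, because similar totals can hide opposing changes. On freezing, surfactant lets out a burst, while the trapped drug crystallizes and then escapes roughly half as quickly. Set one limit on the starting free percentage, R0, and another on 100 × (R30 − R0)/(100 − R0), where R30 is the thirty-minute percentage. Derive both from your own thawed batches, since existing evidence is slim.

And refuse the substitution. Polysorbate 80 can clump these liposomes despite the sucrose. Polysorbate 20 and Brij 30 tolerate freezing, but every replacement needs its own freezing test.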